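Too much white matter and too little gray appear to result when the program FAST classifies brain scans starting from standard tissue maps. The maps are supplied only as an opening guess, yet their bias survives into the answer. Averaging many scans gives a cleaner picture without removing the error they share.

A polymer film flattening on a nonstick coating poses a related problem. The film both flows and slides. If the analysis forbids sliding, it explains the speed with a viscosity several times too low, and still fits nicely. In both cases, something the analyst supplied distorts something the analyst believes was measured.

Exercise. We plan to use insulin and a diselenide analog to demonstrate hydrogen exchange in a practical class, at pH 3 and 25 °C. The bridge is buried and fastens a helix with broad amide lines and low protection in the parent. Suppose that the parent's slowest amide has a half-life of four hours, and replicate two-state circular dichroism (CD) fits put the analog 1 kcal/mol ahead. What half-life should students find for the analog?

Solution. Here the analyst supplies the rule that each molecule is wholly folded or wholly unfolded. Broad lines and low protection suggest that one helix moves independently, however buried its bridge. Its fraying corresponds to the forbidden sliding, and the global energy to the distorted viscosity. Replicates, like averaged brain scans, preserve the bias. Fastening the helix probably shifts the CD curve without much affecting core opening, so the tempting answer of about twenty hours is likely to be far too long.

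When a labile helix is stabilized, take the CD gain as a likely upper limit. Students should expect something nearer five hours, although sparse evidence makes this a rough guide. Have them sample both proteins closely between one and twelve hours, add a few later points, and record early one-dimensional spectra for amides near the bridge, some of which may slow more than the core.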